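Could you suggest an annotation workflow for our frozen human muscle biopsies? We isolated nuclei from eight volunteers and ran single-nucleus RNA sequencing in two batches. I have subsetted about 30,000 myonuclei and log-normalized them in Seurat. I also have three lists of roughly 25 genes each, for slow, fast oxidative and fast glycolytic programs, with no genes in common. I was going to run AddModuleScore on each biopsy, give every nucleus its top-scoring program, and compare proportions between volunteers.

The change that matters most is to replace AddModuleScore with Adjusted Neighborhood Scoring (ANS). Seurat picks controls from expression bins, and the highest bin covers an enormous range. Markers near its ceiling get controls that are too weak, while those lower down get controls that are too strong. Your contractile genes are likely to be in that bin, even in nuclear data. Each program then starts with its own bonus or penalty, which can outweigh the differences between similar myonuclei. Having no genes in common does not prevent this.

I would proceed as follows.

1. Combine the myonuclei from all eight biopsies. Separate runs would select different controls and magnify batch differences.
2. Order all genes by their mean log-normalized expression in that pool.
3. Choose a control size of c = 100 and exclude markers among the c/2, or 50, most expressed genes. If a list becomes very short, extend it or lower c.
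4. Take one program's genes out of the ordering, and calculate a rolling average of the remaining means over windows of c genes.
5. Give each marker the window whose average is nearest its own mean. Repeat this and the previous step for the other programs.
6. Within each nucleus, subtract the mean expression of each marker's controls from that marker's expression. Average these differences within each program.
7. Assign the program with the greatest score.

Before counting labels, confirm that each score averages about zero over the pool. Plot the scores in independently identified groups too, and suspect a remaining offset if one program leads in all of them.

The scores depend on which nuclei you included, so a winning label does not establish that a fiber type is present. Keep the continuous values as well, because hard labels will conceal nuclei with intermediate programs.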